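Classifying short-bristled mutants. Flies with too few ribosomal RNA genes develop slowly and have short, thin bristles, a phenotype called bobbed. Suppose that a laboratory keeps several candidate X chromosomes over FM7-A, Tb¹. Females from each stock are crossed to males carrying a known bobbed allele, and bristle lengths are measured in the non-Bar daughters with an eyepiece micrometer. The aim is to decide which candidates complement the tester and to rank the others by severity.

Normal bristles would ordinarily indicate complementation, since non-Bar daughters seem to have inherited nothing from the balancer. FM7-A, however, is a translocation between the X and chromosome 4, and its parts separate. Bar and Tubby identify only the larger part. The smaller, Ts(4), is a whole fourth chromosome bearing the rDNA and essential X-tip genes. Balancer males cannot live without it, so the stock retains it, and flies with normal X chromosomes carry it unnoticed. A test daughter may thus receive extra rDNA that conceals a bobbed allele. No Mendelian correction is dependable, because mothers can differ in how many copies they carry.

Rebuild the lines before testing them. First, place each candidate over another balancer, such as FM7c. Next, introduce a recessive fourth-chromosome marker that leaves bristles alone, and make it homozygous to exclude Ts(4). Outcrossing alone does not guarantee its loss. Keep to this order, because FM7-A males homozygous for the marker die. Finally, repeat the cross with a tester also free of Ts(4), and rank the alleles from those daughters.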